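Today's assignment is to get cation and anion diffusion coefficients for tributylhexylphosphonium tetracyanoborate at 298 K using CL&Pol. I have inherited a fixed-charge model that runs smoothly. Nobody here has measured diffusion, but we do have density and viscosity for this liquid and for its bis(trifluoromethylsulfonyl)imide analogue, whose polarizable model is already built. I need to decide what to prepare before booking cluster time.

The boron and carbons in this anion are buried, and I am about to surround them with induced dipoles. That may be why conventional CHELPG charges can work without polarization yet cause aggregation with it, slowing diffusion roughly four to seven times.

I will use atomic dipole moment corrected Hirshfeld (ADCH) charges, calculated in Multiwfn from the optimized anion's wavefunction. I will symmetrize them to satisfy q_B + 4q_C + 4q_N = −1 and enter them unscaled before attaching Drudes. Then I will confirm that the generated Lennard-Jones well depths are scaled for cation–anion pairs alone, since scaling everything gives low density and ten- to twentyfold excess mobility.

The recipe is supported for only two phosphonium salts at this temperature, so I need my own checks. Density should match, and the anion–anion radial distribution function should show no growth in close contacts over the inherited model. Lacking diffusion data, I will simulate the analogue too and expect the less viscous liquid to diffuse faster. If mine clusters and lags, I will vary only its anion charges.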